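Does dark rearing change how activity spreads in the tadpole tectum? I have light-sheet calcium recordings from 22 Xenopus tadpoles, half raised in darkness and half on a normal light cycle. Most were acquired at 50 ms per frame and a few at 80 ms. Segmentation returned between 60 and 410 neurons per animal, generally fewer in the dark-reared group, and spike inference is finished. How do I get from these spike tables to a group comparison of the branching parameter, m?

A quick fit to all available cells could tell you that darkness pushes the tectum away from criticality when it does nothing of the kind. The standard estimator, multistep regression, tolerates randomly missed spikes. You instead have a fixed sample of neurons with spikes summed into slow frames. Together these features can pull m down, badly so below roughly 100 cells, and your dark-reared animals have the smaller samples.

1. Add the spikes in each frame to get A(t). Find the slope r_k of A(t+k) against A(t), and fit r_k = b·m^k. Use a shared lag range spanning several multiples of τ = −Δt/ln(m), where Δt is the frame interval.

2. Screen for nonstationarity by also fitting an exponential with an offset and a straight line. Discard a recording if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line outperforms the plain exponential. Keep a clearly decaying curve even if its mean r_k is not significantly positive.

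3. Refit many random subsets of different sizes from each tadpole, and graph m against cell number. If every curve is flat throughout, you can skip matching.

4. Otherwise, select one count on the plateau without seeing the rearing labels. A provisional minimum is 125, but this rests on one model, so trust your curves. Set aside smaller recordings and report how many each group loses. Cutting everyone to 60 would not equalise the bias, which also depends on the true m.

5. Average repeated draws at that count for each tadpole. Read these values as likely lower bounds, particularly where curves still climb.

6. Put your slower recordings on the same scale with m_50 = m_80^(50/80), or compare τ.

7. Because matching itself is untested, repeat the group comparison at other counts, including one low enough to restore excluded animals. Finally, shuffle the frames and confirm that r_k falls to about zero.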